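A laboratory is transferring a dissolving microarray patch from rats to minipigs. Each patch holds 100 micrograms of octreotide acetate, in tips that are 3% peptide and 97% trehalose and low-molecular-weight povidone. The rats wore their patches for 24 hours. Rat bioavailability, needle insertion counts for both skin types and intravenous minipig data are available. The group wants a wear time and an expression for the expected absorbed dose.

These tips are almost entirely sugar and soluble polymer, carrying a little water-soluble peptide. That composition decides which terms matter in the derivation.

Begin with the loaded dose, L. A fraction i enters the skin, a fraction r(t) of that leaves the backing by removal time t, and a fraction b of the deposited drug reaches the blood. The absorbed dose is therefore

D = L × i × r(t) × b.

When tips consist mostly of poorly soluble drug, r(t) can stay near zero for a day or more in living minipigs, even though it rises quickly in excised skin. Such patches need their wear time established in the live species. Here there is no mass of insoluble drug to hinder hydration. Inserted tips of this kind typically dissolve within minutes to an hour or so, making r effectively 1 at 24 hours in both species. The rat wear time can be kept, and multiday arms are unnecessary.

The expression reduces to D = L × i × b, and the ordinary calculation follows.

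First, write the absorbed fraction as F = D / L = i × b.

Second, assume for planning that b is similar in the two species. Dividing one fraction by the other gives

F(minipig) ≈ F(rat) × i(minipig) / i(rat).

Third, approximate the insertion ratio from the needle counts, and multiply the predicted fraction by 100 micrograms. This is the usual modest discount for tougher skin.

Fourth, apply the patches for 24 hours and sample plasma frequently from application onward, since a soluble peptide is absorbed early.

Finally, replace the prediction with a measurement. With linear kinetics, the area under the plasma curve, AUC, equals absorbed dose divided by clearance. Clearance cancels between routes, leaving

F = (patch AUC / L) / (intravenous AUC / intravenous dose).

This value also checks the assumption about b. Report F × 100 micrograms as the dose absorbed per patch.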